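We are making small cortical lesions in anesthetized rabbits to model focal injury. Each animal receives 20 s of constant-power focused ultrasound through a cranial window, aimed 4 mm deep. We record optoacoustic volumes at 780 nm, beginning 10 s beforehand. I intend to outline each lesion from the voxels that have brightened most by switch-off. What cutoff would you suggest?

That outline could include surviving tissue and omit the dead center. Heating raises the signal, but coagulated brain scatters more light, which probably deprives the core of illumination. Its signal can peak and fall during sonication, finishing with less gain than its surroundings. Look for that interrupted rise.

1. Convert each voxel's signal S to (S − B)/B, where B is its baseline median. Drop voxels that fall from the outset.
2. Average within shells 0.25–0.5 mm thick around the focus, using r = √(x² + y² + (z/h)²). Here z follows the beam and h is axial divided by lateral focal width.
3. Fit A(1 − exp(−t/τ)) to sonication frames only. Flag shells that rise above noise, turn downward and give R² < 0.95. If breathing disturbs the traces, instead flag slopes below −5% per second.
4. Evaluate (4/3)πhr³ at both edges of the outermost flagged shell for a volume range.

Results differ between labs, so confirm that unsonicated cortex stays flat and calibrate both cutoffs against rabbit histology.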